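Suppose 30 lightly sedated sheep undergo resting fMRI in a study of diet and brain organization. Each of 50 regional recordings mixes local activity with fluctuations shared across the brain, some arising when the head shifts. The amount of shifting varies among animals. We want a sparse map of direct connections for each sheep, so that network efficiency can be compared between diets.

Write each recording as xᵢ = aᵢ + bᵢg + eᵢ, where g is the global signal and the residuals are uncorrelated with g. Then

Cov(x) = Var(g)·bbᵀ + Cov(e).

The first term carries shared fluctuations, including widespread motion artifact. Least squares removes it: take bᵢ = Cov(xᵢ, g)/Var(g), subtract bᵢg, and center.

Without a penalty, and given an invertible covariance, including g as a node yields the same regional partial correlations as using these residuals. Graphical lasso, however, maximizes

log det Θ − tr(SΘ) − λΣᵢ≠ⱼ|Θᵢⱼ|,

with S the sample covariance and Θ the precision matrix. The penalty also shrinks g's edges, so equivalence is no longer guaranteed. This may explain, though it does not establish, why an added global node leaves motion associations as they were while regression weakens them.

Therefore, after routine nuisance removal, compute S from the residuals, especially at about 5–25% density. Graphical lasso alone largely escapes motion only beyond that range.

Support is sparse and human. At matched densities, compare efficiency's correlation with mean framewise displacement with and without regression. Report both, since regression can distort the diet contrast.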